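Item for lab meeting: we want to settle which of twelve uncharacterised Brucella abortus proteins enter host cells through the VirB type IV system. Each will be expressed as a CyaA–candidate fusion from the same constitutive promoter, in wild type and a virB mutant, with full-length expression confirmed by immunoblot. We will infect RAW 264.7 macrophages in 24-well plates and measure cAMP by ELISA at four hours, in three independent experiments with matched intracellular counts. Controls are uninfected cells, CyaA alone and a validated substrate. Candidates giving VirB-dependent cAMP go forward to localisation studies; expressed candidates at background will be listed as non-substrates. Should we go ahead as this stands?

I need both outcomes to be interpretable, since we intend to label negatives as well as pursue positives. CyaA needs host calmodulin, so activity inside the bacteria should be negligible. Enzyme released by lysis, or a macrophage cAMP response to infection, should show up with CyaA alone. The virB mutant survives poorly in macrophages, but four hours is early and intracellular counts are matched. I would therefore trust a reproducible VirB-dependent signal.

For negatives, the immunoblot excludes failed expression and gross degradation, and the constitutive promoter removes dependence on each gene's native timing. The validated substrate shows that the secretion system is working by four hours. What neither establishes is that each candidate remains exportable with CyaA attached.

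As written, every construct puts roughly 400 residues of cyclase on the candidate's N terminus. That leaves the C terminus free, which suits the classical type IV signal. But it also turns any N-terminal signal peptide or targeting sequence into an internal segment, and may change how the protein engages the membrane. As I recall, some Brucella VirB substrates need their N-terminal region for delivery and have been detected with the reporter at the C terminus. I am relying on memory there, but with twelve uncharacterised proteins I have no grounds to assume that all use a C-terminal signal anyway.

A fusion blocked in this way would be full length, abundant and at background for cAMP, exactly matching our definition of a non-substrate. All the controls would pass, because the positive control only shows that this orientation works for that protein.

The risk of wrongly excluding real substrates is enough that I would not go ahead as it stands. I would test each candidate with CyaA at either end, in separate constructs, and advance anything VirB-dependent in either orientation. Candidates negative in both should be listed as “translocation not detected at four hours”.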